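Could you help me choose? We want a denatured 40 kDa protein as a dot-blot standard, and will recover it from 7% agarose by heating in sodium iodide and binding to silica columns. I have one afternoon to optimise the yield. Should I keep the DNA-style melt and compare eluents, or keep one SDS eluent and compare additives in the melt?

Your options fall on either side of a heating step. When a sample is heated and then adsorbed, how readily it lets go can be decided before it ever reaches the surface, so the step where it is lost may be the wrong one to adjust.

Protein melted the DNA way binds silica but elutes poorly, perhaps because it oxidises into crosslinked clumps. Your eluent screen could give a row of faint spots and persuade you to abandon a workable method.

Take the second route. Reductant greatly reduces this loss if it precedes heating, while even 2% DTT in the eluent is not enough. Dissolve matched slices at final concentrations of 5 M NaI and 1 M NaCl, with and without 1% fresh DTT added beforehand. Rinse with absolute ethanol, elute both with 0.1% SDS in 20 mM Tris, pH 8, and compare them with the input.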